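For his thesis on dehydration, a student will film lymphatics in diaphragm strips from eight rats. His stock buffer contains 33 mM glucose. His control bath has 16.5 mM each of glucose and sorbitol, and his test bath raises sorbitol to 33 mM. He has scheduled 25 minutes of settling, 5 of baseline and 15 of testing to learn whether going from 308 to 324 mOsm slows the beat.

**Why would slowing be ambiguous?**

He doubles a substance that itself depresses frequency. Without any osmotic change, expect about 20% slowing with 16.5 mM sorbitol and nearly 50% with 33 mM.

**Is switching to mannitol enough?**

No. Alongside 16.5 mM glucose, mannitol reliably preserves frequency for only about 20 minutes, which settling would exhaust. He must settle strips in glucose-only buffer, reserving mannitol for baseline and testing.

**Which checks come beforehand?**

He should test his glucose against about 5 mM, because excess glucose can inhibit beating, then validate mannitol at constant osmolarity and non-suppressive glucose.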